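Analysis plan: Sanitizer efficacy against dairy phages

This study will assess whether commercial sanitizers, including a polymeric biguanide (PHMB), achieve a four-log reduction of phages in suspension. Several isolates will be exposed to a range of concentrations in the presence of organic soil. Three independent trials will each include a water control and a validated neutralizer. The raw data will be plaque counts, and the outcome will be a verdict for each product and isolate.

**Rationale.** A single endpoint could overstate efficacy because PHMB can aggregate viable phages into fewer plaque-forming units (PFU). Neutralizer controls involve no exposure to active product and cannot exclude this.

**Data checks.** We will calculate a separate titer for each consecutive tenfold dilution at 0, 2, 10, 20 and 30 minutes. Two criteria must be met before any reduction is computed:

1. Where adjacent, equally plated dilutions total N plaques, the more dilute should contribute about N/11, judged against a standard deviation of 0.29√N.
2. No later titer should exceed an earlier one by more than the water control's scatter.

**Reporting.** Passing series will yield log₁₀(control titer ÷ treated titer), labeled PFU reduction for PHMB. Series repeatedly failing either criterion will be classed as not quantifiable, with aggregation suspected, and will not be averaged. Their highest well-supported titer at or after the contact time will represent minimum survival, which may itself rule out four logs.

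**Limitations.** The size of this bias is unmeasured, and stable aggregates could satisfy both criteria. Any PHMB kill claim will therefore require electron microscopy showing damage relative to untreated phage.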